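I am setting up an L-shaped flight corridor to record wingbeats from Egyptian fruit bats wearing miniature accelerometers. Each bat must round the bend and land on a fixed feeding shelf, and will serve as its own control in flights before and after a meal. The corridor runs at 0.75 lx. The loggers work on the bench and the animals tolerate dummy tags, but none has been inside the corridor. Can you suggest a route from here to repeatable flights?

Teach the shelf's location with the corridor lit to about 28 lx before asking for any dim flights. Starting at 0.75 lx would keep conditions consistent, but you could spend weeks logging aimless flight. These highly visual bats can perform a familiar task in lighting under which they may fail to acquire it.

Bolt the shelf in place, add sealed-off but smellable fruit elsewhere, and let each bat find the reward. Follow with releases from several positions, resting it three minutes after each landing. Its first milestone is 80% success on two consecutive days. Its second is the same performance at 0.75 lx, with all the fittings where they were. Begin the meal comparison after the second milestone, however long that individual needs.

Accept landings that follow extra passes, since trained bats circle more in dim light, but flag direct flights for your wingbeat analysis.

This advice rests on limited flight-room evidence, so track daily scores to confirm that it carries over to a corridor. If progress stops, try more lit practice before recruiting more bats.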